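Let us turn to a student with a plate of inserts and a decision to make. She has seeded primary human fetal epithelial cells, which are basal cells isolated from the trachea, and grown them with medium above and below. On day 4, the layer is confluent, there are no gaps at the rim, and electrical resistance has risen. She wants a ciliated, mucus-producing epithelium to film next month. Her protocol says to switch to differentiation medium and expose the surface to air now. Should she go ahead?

Yes, she should. You would have reason to wait with fetal alveolar cells in small-molecule medium. There, type II cells accumulate after confluence and do so better submerged, so you allow 7–14 days under medium before 7–14 days in air. But her cells are tracheal basal cells, and she has no type II population to build. The ciliated and secretory cells she wants develop from the basal layer after the lift, and air encourages that process. She should remove the apical medium today, feed from below, and allow the usual three to four weeks.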